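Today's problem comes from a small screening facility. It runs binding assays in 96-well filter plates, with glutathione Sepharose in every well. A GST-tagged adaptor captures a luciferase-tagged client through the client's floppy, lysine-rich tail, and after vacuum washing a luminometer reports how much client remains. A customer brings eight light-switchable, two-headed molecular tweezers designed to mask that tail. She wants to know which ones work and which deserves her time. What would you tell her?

Look first at what is in those wells. The robot and luminometer change nothing about the resin, and tweezers of this kind can adsorb to it. An adsorbed compound may be unavailable to mask the tail, or may hold the client on the beads. Either way the well glows, and you discard a real inhibitor. You can check by mixing client and each compound with resin lacking adaptor. Lasting yellow colour or extra retained client rules out the assay for that compound.

So we take away the beads and measure anisotropy, which rises when a small fluorescent peptide binds a large protein and tumbles more slowly.

First, have the tail made as a Cy5-labelled peptide, and dilute it to about 50 nM in PBS. Second, titrate adaptor to saturation for a reference KD.

Third, preincubate fresh peptide with each tweezer at a single concentration at which all are soluble, starting around 20 µM. Prepare E with 520 nm light and Z with 365 nm light, and run them separately. Why does the tweezer go in first? It may fail to break up a tight complex that has already formed. At true equilibrium the order would be irrelevant, so use fixed times and watch for drift.

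Fourth, add increasing adaptor from a stock carrying matching peptide and tweezer, so neither gets diluted.

Fifth, fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F). S is F + x + KD, F is total peptide, x is total adaptor, and r0 and rmax are the free and fully bound signals.

Sixth, divide each apparent KD by the reference. Keep the biggest repeatable shift and drop anything resembling solvent. That ratio is neither an IC50 nor a Ki. If curves never flatten, extend them, and call overlapping estimates a tie.

Finally, monitor intensity, free dye and aggregation, since quenching alone proves no competition. Experience with this approach is narrow, so trust it more for finding inhibitors than for ordering close rivals.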